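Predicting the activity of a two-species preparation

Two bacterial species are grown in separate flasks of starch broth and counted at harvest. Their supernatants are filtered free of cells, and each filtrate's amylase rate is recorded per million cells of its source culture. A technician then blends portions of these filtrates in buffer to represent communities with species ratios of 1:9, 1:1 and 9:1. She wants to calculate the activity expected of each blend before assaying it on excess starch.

Per-cell scaling can fail when populations grow to new densities, because the enzyme they accumulate may reach a plateau. Here, production ended at filtration, and halving a portion simply halves the enzyme delivered. The ordinary calculation therefore applies.

Multiply each portion's volume by its source culture's density to obtain cell equivalents, expressed in millions. Multiply these by the corresponding rate per million cells, and add the two products. Compare this total with the blend's initial rate, measured within the assay's linear range. The values should agree unless the enzymes cooperate or are degraded.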